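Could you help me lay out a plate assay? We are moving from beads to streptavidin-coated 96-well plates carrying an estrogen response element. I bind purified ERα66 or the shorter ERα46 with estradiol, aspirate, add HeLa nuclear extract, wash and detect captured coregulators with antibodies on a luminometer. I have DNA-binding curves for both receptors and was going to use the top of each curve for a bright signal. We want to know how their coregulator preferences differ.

A quick plate at those doses could label the better recruiter as the poorer one. Extra receptor can lower coactivator capture before the DNA is full, even after aspiration, and binding curves cannot tell you where that begins. Evidence for this is limited and comes from beads, so use your first plate to check.

1. Settle the DNA coating, extract amount, well volume, timing and washes, keeping estradiol present.
2. Run seven twofold dilutions of each receptor, plus receptor-free wells, through every step.
3. In parallel wells, detect a shared coactivator such as SRC-3, a second known coactivator, a common receptor epitope and a protein that binds the DNA independently of receptor.
4. Give each isoform the smallest dose yielding nearly its highest background-subtracted SRC-3 signal, even if the doses differ several-fold. Widen the range if the best well is at either end, and check the second coactivator.
5. Compare both isoforms side by side in three independent runs. Report absolute capture and background-subtracted capture divided by receptor remaining after washing.

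That ratio can vary with dose and does not measure affinity. Verify differences at adjacent doses and by chromatin immunoprecipitation.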